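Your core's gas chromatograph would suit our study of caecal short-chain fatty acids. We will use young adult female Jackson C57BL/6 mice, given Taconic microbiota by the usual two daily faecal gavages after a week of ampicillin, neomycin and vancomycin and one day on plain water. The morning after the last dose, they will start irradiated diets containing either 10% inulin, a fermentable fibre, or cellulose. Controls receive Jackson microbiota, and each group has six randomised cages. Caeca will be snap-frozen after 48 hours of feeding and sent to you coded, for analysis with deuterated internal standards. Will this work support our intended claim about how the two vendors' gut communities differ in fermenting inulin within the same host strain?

The chemistry looks sound to me. Snap-freezing stops fermentation, deuterated standards correct for extraction losses, and coding protects against bias. Is 48 hours long enough for inulin to act? Food reaches a mouse's caecum within hours, and an established community ferments inulin promptly, so it is. Do shared droppings undermine replication? With six randomised cages per group, analysed by cage, they should not.

But what community will be doing the fermenting? Counting the first gavage as day zero, the second falls on day one, the diets start on day two, and caeca are collected on day four. Two gavages can introduce donor organisms, but such transfers are ordinarily given weeks to settle. Here the measurement comes three days after the last dose, in a gut recently emptied by antibiotics. Oral vancomycin and neomycin are poorly absorbed, and some may remain in the enlarged caecum after one day on water, further filtering the arrivals.

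Would that change the acids? Bacterial numbers can rebound within days, but fast growers dominate first. Inulin breakdown yields acetate and lactate, while much butyrate production depends on oxygen-sensitive, vancomycin-susceptible anaerobes, some feeding on those products. If they establish late, low butyrate could reflect an unfinished food chain, even when the donor community makes plenty. Introducing inulin at that point would also influence which organisms establish.

Does giving the controls Jackson microbiota cancel this? It matches the handling, but those mice are receiving their own community, reinforced by surviving residents, whereas Taconic organisms must establish among Jackson survivors. Unequal recovery could then masquerade as unequal fermentation, and the cellulose groups cannot separate the two.

As scheduled, I think the work is unlikely to support the vendor claim, because of a substantial risk that it measures early recolonisation. I would allow about three to four weeks on a common diet after gavage, and confirm by faecal profiling that recipients resemble their donors before starting the same 48-hour feeding.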